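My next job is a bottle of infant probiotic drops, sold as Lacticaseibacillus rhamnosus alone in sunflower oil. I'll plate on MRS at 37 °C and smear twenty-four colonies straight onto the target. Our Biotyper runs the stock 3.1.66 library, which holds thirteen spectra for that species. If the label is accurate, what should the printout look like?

Thirteen sounds ample, but I'm asking a fixed collection to recognise a strain it may not contain, with close relatives competing. The number of entries says little about whether any resembles my sample. Similar profiles and uneven smears probably allow a relative to come top.

So even an accurate label could yield two or three names, and I might wrongly report contamination. Which names is a matter of experience: on this setup, roughly a quarter of L. rhamnosus isolates read as L. zeae. That figure is thinly supported, and my colonies may all be one strain, so my share could be very different.

I'll expect L. rhamnosus calls, possibly mixed with L. zeae at 1.7–2.0, and regard the latter as most likely L. rhamnosus too. I'll respot them with 70% formic acid, then start with L. rhamnosus primers that exclude L. zeae and L. casei. They get renamed only when a second, independent assay agrees.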